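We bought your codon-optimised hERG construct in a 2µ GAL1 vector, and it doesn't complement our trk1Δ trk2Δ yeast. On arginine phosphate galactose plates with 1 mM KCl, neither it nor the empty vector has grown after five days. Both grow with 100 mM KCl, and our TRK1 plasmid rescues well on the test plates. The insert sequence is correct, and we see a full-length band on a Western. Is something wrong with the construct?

Probably not. The likeliest explanation is that 1 mM KCl is too low for hERG, which needs about 5 to 10 mM to rescue. It opens on depolarisation, whereas trk1Δ trk2Δ cells are strongly hyperpolarised, so it is probably closed most of the time and lowers their potassium requirement only modestly. Your controls show that the strain and plates work, but Trk1 is a high-affinity uptake system and can rescue where hERG cannot.

Rescue by hERG may not hold in every strain or medium, so check with a titration. Pregrow in raffinose with 100 mM KCl, induce with 2% galactose for four to six hours, wash twice, and spot tenfold dilutions on galactose plates with 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl at about pH 6. Include empty vector and, ideally, KAT1 or Kir2.1, both of which conduct at negative potentials and rescue this mutant. Start at room temperature and score for up to a week. Choose the concentration where hERG most clearly beats the vector, just below where the vector begins to grow. Check that the advantage disappears on glucose, since suppressors arise readily in this strain.

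If hERG never beats the vector, much of the protein may be held in the ER, which a whole-cell Western won't show. Check localisation with a GFP fusion or sucrose gradient. ER retention may ease with 0.1 to 0.5% galactose at 20 to 25°C, but if hERG is already at the surface, gating is the likely limit and I'd stop optimising.

The best fallback then depends on your aim. For variant or drug studies, use HEK293 cells with surface staining, thallium flux or patch clamp. If you need yeast growth, you could try a mutant such as D540K, which reopens on hyperpolarisation, though rescue isn't assured and its drug responses can differ. For protein production, the lack of rescue is no reason to abandon the construct.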